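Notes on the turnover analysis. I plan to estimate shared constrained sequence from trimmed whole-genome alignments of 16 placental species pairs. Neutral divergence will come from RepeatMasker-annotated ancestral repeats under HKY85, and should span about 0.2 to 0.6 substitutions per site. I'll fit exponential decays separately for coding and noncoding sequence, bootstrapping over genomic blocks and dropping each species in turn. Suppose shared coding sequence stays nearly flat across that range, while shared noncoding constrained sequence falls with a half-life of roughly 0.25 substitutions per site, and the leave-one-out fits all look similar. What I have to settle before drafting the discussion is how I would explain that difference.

Your half-life implies that shared noncoding constraint falls about threefold between 0.2 and 0.6 substitutions per site, so any technical explanation has to be large and specific to noncoding DNA.

Alignment and trimming are the obvious candidates. Besides removing bad alignment, they can discard short, divergent regulatory elements while keeping exons, so flat coding sequence is not a complete control. However, they would have to lose about two thirds of the still-constrained sequence across this range. Placental genomes at these distances remain alignable even in much neutral DNA, and constrained sequence aligns more readily. Some steepening is plausible, but manufacturing the whole decline is unlikely. Simulating fixed constraint through your pipeline would put a figure on it.

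The repeat-based clock also has side effects. RepeatMasker misses the most decayed copies, and HKY85 ignores CpG hypermutability, both of which can compress larger distances. That would modestly shift the half-life, but both classes share the axis, so it cannot create their difference. The leave-one-out fits also argue against one poor assembly driving it.

I would explain the result as much faster turnover of noncoding constraint. Coding sequence is tied to long-lived protein functions and reading frames, whereas regulatory elements are short, often redundant and comparatively easy to replace elsewhere. Present that mechanism as the likely interpretation, since you measure loss of sharing at orthologous positions. The decline does not imply that each species has less functional noncoding DNA, or that regulatory outputs change equally fast. State also that 0.25 refers to divergence summed over both lineages.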